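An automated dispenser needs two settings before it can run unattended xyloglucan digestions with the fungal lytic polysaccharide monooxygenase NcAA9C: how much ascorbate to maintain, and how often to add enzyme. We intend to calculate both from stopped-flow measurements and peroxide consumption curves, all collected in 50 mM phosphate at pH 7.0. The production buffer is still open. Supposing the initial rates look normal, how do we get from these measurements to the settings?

The phosphate is the detail that matters. At pH 7.0, it makes ascorbate reduce NcAA9C about tenfold more slowly than in MOPS and hastens inactivation on xyloglucan, without changing the initial rate on abundant substrate. The bacterial SmAA10A is little affected, but for your enzyme both settings would inherit the buffer's effects.

A simple model shows why the initial rate misses this. Let resting enzyme be reduced at rate k[A], where [A] is the ascorbate concentration. Let it then perform n cleavages, each taking time τ, before it needs reducing again. The rate per enzyme is

v = n / (nτ + 1/(k[A])).

While the wait for reduction is short compared with nτ, v is close to 1/τ and hardly depends on k. Yet keeping that wait below a chosen time w requires [A] ≥ 1/(kw). A tenfold smaller k thus demands tenfold more ascorbate.

Now approximate the loss of enzyme as first order, with constant d. With ample reagents, the peroxide consumed is

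P(t) = (vE₀/d)(1 − exp(−dt)).

The initial slope is vE₀, which contains no d. The interval over which half the activity is lost is ln(2)/d, so it must come from the full curve. The three quantities need separate measurements.

1. Measure reduction by anaerobic stopped-flow fluorescence in 50 mM MOPS at pH 7.0 with 10–200 µM ascorbate. The slope of the observed rate constant against [A] gives k.
2. Follow peroxide by electrode in that buffer with 0.1 M KCl, starting with 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate. Take v from the initial slope.
3. Record the whole curve. At an early plateau, add fresh enzyme. Renewed consumption shows inactivation rather than depletion, and such curves give an estimate of d.

Run production in MOPS too. Maintain enough ascorbate to stay where v no longer rises with [A], estimate d at that level and your working peroxide concentration, and replace half the enzyme dose every ln(2)/d.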